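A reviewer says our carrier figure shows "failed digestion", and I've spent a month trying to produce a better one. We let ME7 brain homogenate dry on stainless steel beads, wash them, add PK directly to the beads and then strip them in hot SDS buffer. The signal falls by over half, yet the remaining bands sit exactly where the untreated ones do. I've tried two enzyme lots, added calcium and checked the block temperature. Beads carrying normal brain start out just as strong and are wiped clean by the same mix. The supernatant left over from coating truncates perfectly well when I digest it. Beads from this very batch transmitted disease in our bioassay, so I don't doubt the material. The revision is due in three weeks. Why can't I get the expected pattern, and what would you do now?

Your digestion is almost certainly working. Prion protein dried onto steel and digested there can survive as weaker bands at unchanged positions, without the 6 to 8 kDa shift you get in suspension. Adsorption may shield the cleavage sites, although that is unproven. The test of resistance on carriers is signal that persists on infected beads while disappearing from matched normal ones, and yours pass. Your supernatant also shows that this material can truncate. Some loss of signal is expected, since PK removes PrPC and other sensitive PrP, so I'd stop changing enzyme conditions.

Two other explanations deserve a check. Trimmed molecules may be released into the digest, leaving only inaccessible ones on the beads, so if you discard that liquid, precipitate and blot it, or add sample buffer directly to the whole digest. Alternatively, the untreated material may already be largely truncated by brain proteases, leaving nothing to shift. Bands that line up with your digested supernatant would point to that.

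This week, make the replacement figure. Run infected and normal beads and both free homogenates, each with and without PK, beside the digest liquid. Probe duplicate blots with a core antibody and an N-terminal one such as SAF32. N-terminal signal that survives on infected beads but vanishes from digested homogenate directly demonstrates protected, untrimmed PrP. If the sizes are ambiguous, PNGase F will simplify the pattern.

Next week, if you want to address the mechanism, elute some beads without boiling, for example by sonicating in 1% sarkosyl in a sealed tube, then digest with about 20 µg/ml PK for 30 minutes at 37 °C. A restored shift implicates attachment to the surface. Pool beads because recovery may be poor, and avoid hot SDS beforehand because it destroys PK resistance. Homogenate dried on plastic will help separate drying from steel.

Even if elution fails, resubmit with the controls you have. Call the signal "PK-resistant, carrier-bound PrP", cite the bioassay as evidence that the beads are infectious, and tell the reviewer: "Identical digestion eliminates an equally strong signal from normal brain carriers and truncates unbound ME7 PrP, so the absent shift reflects neither inactive enzyme nor protection of normal PrP by the steel."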